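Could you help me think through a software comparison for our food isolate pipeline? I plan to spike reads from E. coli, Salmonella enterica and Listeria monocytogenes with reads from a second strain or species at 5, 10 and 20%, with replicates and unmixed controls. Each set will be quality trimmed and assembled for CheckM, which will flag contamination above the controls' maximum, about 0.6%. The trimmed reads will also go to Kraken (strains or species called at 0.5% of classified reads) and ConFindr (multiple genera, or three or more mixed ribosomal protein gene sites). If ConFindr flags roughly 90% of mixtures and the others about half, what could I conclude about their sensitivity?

CheckM sees only the assembly, where a minority strain of the same species mostly collapses into the consensus, leaving few duplicated markers. Kraken also struggles to separate close strains, whereas ConFindr reads mixed bases directly. That is a real difference in what the tools can detect, and all three start from the same reads, so the comparison is fair. Provided your unmixed controls stay unflagged, you could conclude that ConFindr is more sensitive for these species at 5–20% contamination with these thresholds. I would expect its advantage to lie mainly in same-species mixtures, with all three catching most cross-species ones. Report results by mixture type and spike level, since the overall percentages depend on your panel's composition.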